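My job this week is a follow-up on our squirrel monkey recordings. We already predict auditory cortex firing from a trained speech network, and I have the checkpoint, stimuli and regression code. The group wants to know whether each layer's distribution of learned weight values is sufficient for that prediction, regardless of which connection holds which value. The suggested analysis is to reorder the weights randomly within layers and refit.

Reordering weights misleads when the result stands in for an untrained network, because any stimulus information it destroys gets counted as a gain from learning. But I have been asked whether the learned distribution is sufficient. Keeping the values and discarding their arrangement tests exactly that, and any lost information is part of the answer. I'll go ahead and permute within layers under several seeds, refit with the same lags, and compare held-out scores with the intact model. A clear drop will mean that the distribution alone is insufficient.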